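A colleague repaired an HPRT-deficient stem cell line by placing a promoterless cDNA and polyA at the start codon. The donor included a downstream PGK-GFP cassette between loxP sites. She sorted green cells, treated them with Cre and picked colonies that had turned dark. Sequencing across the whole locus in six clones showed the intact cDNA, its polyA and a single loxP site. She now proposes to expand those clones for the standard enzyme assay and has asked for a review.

Her plan is sound. Trouble can arise when a reporter's promoter remains just downstream of a promoterless cDNA, because the cDNA may then produce almost nothing while the cells stay green, regardless of the polyA. Here the sequencing shows that Cre removed both the reporter and its promoter, so neither remains to interfere. She also chose her final clones by their sequence and makes no claim about protein from fluorescence. She should expand all six and measure HPRT activity beside parental and wild-type cells as intended. A redesigned donor is unnecessary.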